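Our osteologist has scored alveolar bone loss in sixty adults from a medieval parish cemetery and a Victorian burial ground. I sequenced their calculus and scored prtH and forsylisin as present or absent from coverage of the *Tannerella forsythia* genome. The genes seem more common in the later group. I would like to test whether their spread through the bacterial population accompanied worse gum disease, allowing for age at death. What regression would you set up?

Your predictor may be recording which species a person carried. *Candidatus* Tannerella abscondita is common in archaeological calculus, aligns to *T. forsythia*, and has neither gene, whereas both genes occur in ancient and living *T. forsythia*. A different balance of the two species between cemeteries would look like genes spreading, and adjusting for age would not fix that.

Start by giving each genome an identity. Run a de novo assembly and binning for every individual. Discard bins below 50% completeness or with 10% contamination or more. For gene scoring, prefer at least 90% and under 5%.

Second, pool your bins with isolates and ancient and modern metagenomic genomes spanning the genus, and define species at 95% average nucleotide identity. Verify them on trees from species-derived and universal markers, with quality scores plotted alongside. A lone poor bin is weak evidence for a species, and clusters at 93–95% identity that intermingle on the tree may need merging.

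Third, choose a representative of each species and let them compete for every person's reads. Record who carries one, the other, or both. Calls without an assembly are tentative, and unusually high SNP counts warrant another look. Never use your two genes to assign species, as that would make the test circular.

Fourth, annotate all genomes with one pipeline and build a pangenome. Confirm every absence by read mapping, especially for forsylisin, a KLIKK protease that assemblies recover inconsistently. Genes near 35% GC can drop out of ancient data either way, so score doubtful cases as unknown.

Finally, fit two models. Regress gene presence on period within confirmed *T. forsythia*. If the rise disappears, it came from species sampling. Then regress bone loss on carriage of each species, age, cemetery, and sequencing depth, adding gene status only if it varies within a species. Keep the sister species in this model, because lacking known virulence genes does not make it harmless.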